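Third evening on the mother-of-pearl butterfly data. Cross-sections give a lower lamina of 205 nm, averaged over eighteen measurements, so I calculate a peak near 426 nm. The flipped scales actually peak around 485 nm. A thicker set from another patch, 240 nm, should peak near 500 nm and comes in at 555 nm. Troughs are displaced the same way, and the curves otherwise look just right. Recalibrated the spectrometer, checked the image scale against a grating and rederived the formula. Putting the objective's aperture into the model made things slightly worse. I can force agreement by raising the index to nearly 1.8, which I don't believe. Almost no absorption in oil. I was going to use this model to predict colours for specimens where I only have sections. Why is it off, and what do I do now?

My best bet is a systematic offset between the methods. Scale laminae can reflect redder than the ideal film model predicts, by about this much, even when the sections are good. The cause is unknown and it may not hold for every species or setup, so I need to check it on mine. At an index of 1.56, the peaks imply 233 and 267 nm, both about 27 nm above the sections. Aperture shifts peaks towards the blue, which is why including it made things worse, and there's no reason to accept 1.8.

The predictions are still feasible with a calibration. I'll take spectra and then sections from the same spots on about ten scales spanning my thickness range, prepared like the section-only specimens, and test the correction on a few others. Two averages can't distinguish adding 27 nm from multiplying by 1.13. Until then I'll add 27 nm in the model without aperture, label the colours provisional, and apply it only to similar sections made the same way. That predicts lamina colour only, since wing colour also depends on pigment and scale stacking.

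Along the way I'll rule out ordinary errors. Foreshortening would need 25 to 30 degrees, so I'll tilt each edge until the visible surface switches from upper to lower, and measure there. Shrinkage I can check by comparing spectra in room air and dry nitrogen, and first and later scans of a fresh edge. If the beam thins it, I'll cut the dose. Tonight I can check for boundaries drawn too far inward by remeasuring from intensity profiles.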